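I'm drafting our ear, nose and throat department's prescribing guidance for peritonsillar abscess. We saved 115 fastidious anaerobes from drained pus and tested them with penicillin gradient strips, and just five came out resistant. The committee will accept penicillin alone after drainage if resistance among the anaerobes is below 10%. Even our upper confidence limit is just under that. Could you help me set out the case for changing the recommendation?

You cannot yet say that you are under 10%. In fastidious anaerobes, strips can place penicillin MICs too low and make resistant isolates look susceptible, an error your confidence limit ignores. Roughly half the resistance could be hidden, though that amount is too uncertain to use as a multiplier. Send the 110 susceptible isolates for agar dilution along with the five resistant ones, keep the same breakpoint, and compare that rate and its interval with the threshold. Until then, present your figure as a probable underestimate and leave the guidance unchanged.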